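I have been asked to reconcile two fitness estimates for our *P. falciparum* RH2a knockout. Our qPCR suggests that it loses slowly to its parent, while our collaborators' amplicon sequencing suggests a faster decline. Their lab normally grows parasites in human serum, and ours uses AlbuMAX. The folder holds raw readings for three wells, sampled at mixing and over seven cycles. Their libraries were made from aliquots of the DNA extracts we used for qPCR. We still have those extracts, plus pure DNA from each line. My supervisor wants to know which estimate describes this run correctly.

The usual response is to calibrate both assays and refit. That falls short when the estimates come from cultures with different supplements, because a ligand knockout can really cost far more in serum than in AlbuMAX. Both numbers could then be right, and I would need to adapt the lines to each medium and compete them side by side.

Here, both labs measured the same extracts. Every parasite behind one estimate had the same medium as those behind the other, so our collaborators' culture habits cannot explain the gap. It must come from measurement or analysis, and ordinary troubleshooting is the right course.

1. I will check that the sample labels agree and that both labs expressed time in 48-hour cycles. A slope per day would be half the slope per cycle.
2. I will quantify the pure DNAs and prepare known mixtures spanning about 1% to 99% knockout, at concentrations resembling the samples.
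3. Both labs will measure aliquots of those standards in replicate, along with each pure DNA and a blank.
4. I will plot measured against known fractions to obtain each assay's calibration and quantifiable range.
5. I will convert the sample readings to corrected knockout fractions, p, and exclude any outside that range. A background signal at low p could otherwise flatten the decline.
6. For each well and assay, I will regress ln[p/(1−p)] on cycle number, using the same time points. The cost s is the negative of the slope.
7. I will compare the estimates well by well. If they still disagree, I will have the extracts rerun alongside the standards and favor the assay that recovers the known fractions reliably.

I can then report the mean cost and its standard error, labeled with the medium used for this run. Settling this question requires no new cultures.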